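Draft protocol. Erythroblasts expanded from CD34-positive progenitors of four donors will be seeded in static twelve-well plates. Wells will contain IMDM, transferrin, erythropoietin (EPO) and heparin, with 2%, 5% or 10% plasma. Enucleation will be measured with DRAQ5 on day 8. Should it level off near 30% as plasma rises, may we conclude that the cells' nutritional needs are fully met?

Comments. This treats saturation with one additive as a test of the whole mixture. A plateau shows only that more of that additive has stopped helping. Whatever makes up the rest of the mixture may still be setting its height.

Even your richest wells are nearly nine-tenths IMDM, whose nutrient and salt concentrations differ from blood's. You would be approving a medium that probably leaves much of the achievable day 8 enucleation unrealised.

The base can limit differentiation despite 10% plasma. Replacing it with human plasma-like medium (HPLM) takes enucleation from about 20–30% to more than 50%, and produces more cells. The comparison comes from one laboratory using adult blood, and no component has been identified as the cause, so check it with your cells.

1. Duplicate the plasma series in HPLM for all four donors, matching density and supplements, with 4 U/mL heparin.
2. Use 500 µg/mL holo-transferrin and 3 U/mL EPO throughout.
3. Add a pair of wells with 2% human serum replacing plasma and heparin, which should suffice in HPLM.
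4. Feed on days 3 and 6, and compare reticulocytes per cell seeded on day 8 before calling either medium adequate.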